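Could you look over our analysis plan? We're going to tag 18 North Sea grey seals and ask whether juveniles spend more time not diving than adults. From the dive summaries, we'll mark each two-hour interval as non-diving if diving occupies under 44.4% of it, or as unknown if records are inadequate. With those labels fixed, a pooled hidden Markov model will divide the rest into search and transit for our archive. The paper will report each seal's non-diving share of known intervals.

Your plan suits your question, and two movement states are enough.

The number of movement states matters when a result rests on the split between search and transit. With a single search state, a pooled model counts some of a grey seal's slow, winding movement as transit, by an amount that differs among animals. Your non-diving intervals, however, are set from the dive records before the model is fitted. Moving other intervals between transit and search changes neither the numerator nor the denominator of your share.

1. Apply the same diving threshold to juveniles and adults.
2. Mark intervals as unknown where dive summaries are missing or location gaps exceed six hours.
3. For each seal, calculate non-diving share = non-diving intervals / (all intervals − unknown intervals).
4. Compare the age classes with the seal as the unit of replication, and give the difference with its confidence interval.

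Fit the search and transit model for the archive as you intended, and write the paper from the non-diving shares.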